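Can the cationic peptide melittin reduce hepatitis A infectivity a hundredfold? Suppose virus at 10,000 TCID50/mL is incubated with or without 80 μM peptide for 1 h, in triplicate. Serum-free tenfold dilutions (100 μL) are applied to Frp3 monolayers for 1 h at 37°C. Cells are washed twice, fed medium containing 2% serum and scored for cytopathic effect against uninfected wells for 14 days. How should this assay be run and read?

Let's follow virus and peptide down the same dilution series. Untreated virus gives 1,000 TCID50 per well neat, then 100, 10 and 1. After a hundredfold reduction, we would have 10 neat, 1 at the first dilution and 0.1 at the second. Those three treated inocula also carry 80, 8 and 0.8 μM melittin.

Melittin lyses mammalian cells at roughly low micromolar concentrations, within minutes and especially without serum. We should therefore expect the neat and tenfold wells to be destroyed, with the hundredfold wells borderline. Washing after an hour comes too late, and peptide-free uninfected wells won't reveal the cause.

We thus lose exactly the wells where a hundredfold reduction would place the endpoint. If we score their death as infection, even complete inactivation reads as roughly 300 TCID50/mL, only a thirtyfold reduction. Toxicity at 0.8 μM would shrink that to threefold. An unchanged titre would remain readable, and is plausible because the hepatitis A capsid does not need a lipid envelope to infect.

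As written, this assay cannot demonstrate the hundredfold reduction. We should first run peptide-only dilutions through the identical procedure, inspect them after washing and the next day, and treat toxic dilutions as unreadable. We then remove or neutralise melittin before plating, processing control virus identically, or start near a million TCID50/mL so the endpoint clears the toxic range. After confirming that surviving peptide-exposed cells still support infection, we can claim success only from a two-log drop measured at nontoxic dilutions.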